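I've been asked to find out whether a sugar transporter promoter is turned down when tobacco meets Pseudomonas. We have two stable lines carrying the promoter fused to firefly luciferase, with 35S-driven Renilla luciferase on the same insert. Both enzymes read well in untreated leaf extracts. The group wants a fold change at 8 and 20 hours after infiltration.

The natural first move is to divide firefly by Renilla. That assumes infection leaves Renilla alone, yet 35S output can go down, nowhere or up within a day. A rise would mimic repression, and a fall could conceal it. Reports conflict for reasons nobody has identified, so I need to check this construct, even at 8 hours.

I'll collect an untreated baseline, then mock and infected patches from both lines at both times, with wild type for background. I'll express each luciferase separately per leaf area and measure its transcript against references I've validated under infection. Infected Renilla divided by mock Renilla gives retention. Only if that stays near one will I use the usual ratio. Otherwise I'll report the signals separately, and if both drop I won't assume the effect is specific to our promoter.

The same caution applies if we go on to overexpress the transporter. Any native induction could wipe out the transcript advantage, so I'd compare infected transgenic with infected wild-type tissue at each phenotyping time.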